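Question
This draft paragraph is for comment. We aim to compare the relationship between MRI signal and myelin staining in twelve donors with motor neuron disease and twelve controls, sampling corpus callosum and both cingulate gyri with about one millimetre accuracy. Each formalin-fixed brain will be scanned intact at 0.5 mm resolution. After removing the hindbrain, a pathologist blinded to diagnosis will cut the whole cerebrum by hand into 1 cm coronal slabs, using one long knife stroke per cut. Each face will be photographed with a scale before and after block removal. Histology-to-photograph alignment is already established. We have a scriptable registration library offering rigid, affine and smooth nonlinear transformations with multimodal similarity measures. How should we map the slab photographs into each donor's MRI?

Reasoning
The natural approach is to locate each photograph as a plane in the MRI and refine it with one smooth warp. Whether that reaches a millimetre depends on what happens to the tissue between scanner and camera.

The brain is already fixed when scanned, so fixation shrinkage is not a concern. It then yields under a handheld knife. A single stroke avoids saw marks, but the cut can still tilt and bow, so each face may correspond to a gently curved surface in the MRI. Your library should handle this if deformation through the plane is allowed.

Next, the slab is lifted and laid down. In the scanner, the cingulate gyri faced each other across a narrow fissure. In a slab, the hemispheres are joined mainly by the corpus callosum and can hinge about it, opening or closing that fissure. In front of the genu and behind the splenium, they are separate pieces, placed wherever the pathologist puts them.

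Your two cingulate targets can therefore be neighbours in the photograph while having moved in opposite directions. A single smooth warp forces neighbours to move together, so it risks spreading that jump into the cortex you want to measure. Loosening it invites false distortion elsewhere, and a good overall similarity score could hide the local error. Callosal thinning, which I know can occur in motor neuron disease, might even make the error differ between groups.

Block removal disturbs the tissue again, but the earlier photograph preserves the intact face, so the later one need only locate the blocks.

I would therefore mask the hemispheres separately in each intact photograph, excluding the fissure and background, and give each its own transformation, treating any detached piece likewise. Initialise from slab order, fit rigidly, then allow modest smooth deformation both within and through the plane. Where the callosum joins the halves, require the fits to agree across that bridge only. I am fairly confident this will outperform a whole-slab warp, but claim millimetre accuracy only after measuring it on cingulate and callosal landmarks withheld from fitting.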